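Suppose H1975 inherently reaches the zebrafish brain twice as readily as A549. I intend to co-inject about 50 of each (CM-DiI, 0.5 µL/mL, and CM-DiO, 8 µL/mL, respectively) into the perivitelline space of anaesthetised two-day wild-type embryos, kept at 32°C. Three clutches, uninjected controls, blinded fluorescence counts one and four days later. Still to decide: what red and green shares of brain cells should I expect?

Equal inputs and a twofold advantage give two H1975 cells in the brain for every A549 cell. If the counts missed that ratio despite clean controls, the step to suspect would be labelling. Each dye is tied to one line, and uninjected embryos reveal autofluorescence but cannot reveal impaired or invisible cells.

One possibility is that the sixteenfold larger dose of DiO hampers A549. To shift the red share from 67% to 80%, it would have to halve that line's arrival. Assuming usual stocks of roughly 1 mM, however, 8 µL/mL is about 8 µM, an ordinary concentration for these generally well-tolerated membrane dyes. DiO also tends to stain more weakly, so using more is sensible. A handicap of that size is unlikely.

Another is that green cells fade below detection sooner, given dye dilution and the embryo's green background. Reaching even 75% red would require missing a third of the green cells while finding every red one. That is unlikely after one day. It is more conceivable after four, but division is slowed at 32°C, these dyes normally last through several divisions, and the heavier green loading works against it. Swapping the dyes would check both possibilities.

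The expectation is therefore about two-thirds red (H1975) and one-third green (A549), pooled across embryos, since each brain will hold few cells. Day one reflects arrival most directly, and day four should look similar provided the lines survive and divide comparably once there.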